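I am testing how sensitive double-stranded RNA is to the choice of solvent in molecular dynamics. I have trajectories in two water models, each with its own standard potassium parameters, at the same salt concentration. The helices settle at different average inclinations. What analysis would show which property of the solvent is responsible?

Start by exchanging the ion parameters between the two waters, since your comparison changed both ingredients and hydration analysis cannot separate them. Equal concentration does not guarantee equal binding. Potassium tuned for SPC/E, for example, contacts phosphates and the major groove more than its TIP3P counterpart, and is probably the main reason inclination is higher there. Run both crossed controls with matching boxes and ion numbers, then count cations within roughly 3.5 Å of the RNA. If binding and inclination travel with the ion set, ions are responsible. Whatever persists with identical ions belongs to water.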